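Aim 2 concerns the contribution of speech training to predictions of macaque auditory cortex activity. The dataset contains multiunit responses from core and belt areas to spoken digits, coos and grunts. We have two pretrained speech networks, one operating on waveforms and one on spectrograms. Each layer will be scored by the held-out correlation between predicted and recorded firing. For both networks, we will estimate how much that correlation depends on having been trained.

Training benefit is defined as the trained score minus the average score of eight default-initialized instances of the same architecture. These instances will share its fixed preprocessing but inherit no weights or normalization statistics. Shuffled weights will not serve as the reference, because shuffling can erase stimulus information that fresh networks preserve and so inflate the estimate.

Each control must pass one check. We will regress firing on that network's own input, with unchanged lags and fitting procedure, and expect its early untrained layers to perform comparably. If they perform much worse, analysis will pause while we examine them for saturation and silence.

Benefits will be tabulated beside a spectrogram baseline chosen on validation data, with cochleagram and log-mel among the options. The untrained waveform network may fall below this baseline without being faulty. We anticipate a larger benefit for that architecture, probably because its training includes learning a spectrogram-like representation.

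The cost of shuffling has had little direct testing. If reviewers request that control, we will report re-initialized minus shuffled separately for each sound class.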